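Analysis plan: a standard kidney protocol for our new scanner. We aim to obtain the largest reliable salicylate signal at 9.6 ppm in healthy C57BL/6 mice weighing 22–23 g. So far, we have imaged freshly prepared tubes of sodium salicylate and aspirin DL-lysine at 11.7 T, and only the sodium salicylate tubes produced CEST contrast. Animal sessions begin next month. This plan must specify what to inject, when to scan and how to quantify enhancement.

Rationale. Both compounds will go forward into mice. Selecting from the tubes would discard the likely winner, because aspirin is deacetylated by blood and liver esterases within minutes. Once conversion is that quick, reaching the kidney can count for more than being detectable at injection. We anticipate a faster rise and something like a threefold gain with aspirin DL-lysine.

1. We will randomize mice to equimolar arms. Each agent will be made fresh in sterile water at 300 mM, which is about 98 mg/mL for aspirin DL-lysine and 48 mg/mL for sodium salicylate. Tolerability will be confirmed beforehand, as the aspirin dose is high, roughly 240 mg/kg.

2. Before dosing, we will acquire a B0 map, unsaturated images (M0) and baselines at ±9.6 ppm, with 6 µT saturation for 3 seconds and a 10-second repetition time.

3. We will deliver 100 µL intravenously and alternate the offsets for 70 minutes. Sessions will not be shortened, because both agents give little contrast at first and peak only at 30–40 minutes.

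4. From the saturated signal Mz, we will obtain ST = 1 − Mz(+9.6 ppm)/M0 and subtract each animal's mean preinjection ST.

5. A moving average will reduce motion noise. We will start at 20 images, narrow the window if it distorts pilot upslopes, and then fix it for both arms.

6. We will compare mean kidney enhancement over 30–40 minutes, with a confidence interval, and compare rates of rise. Muscle should remain near baseline. The tolerated agent with greater enhancement will become our standard.

Limits. The anticipated ratio is weakly established, so our own estimate will govern. Before attributing any difference to delivery, we will add T1 correction and a lysine-only control. We will not assume that the ranking extends to other organs or to humans.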